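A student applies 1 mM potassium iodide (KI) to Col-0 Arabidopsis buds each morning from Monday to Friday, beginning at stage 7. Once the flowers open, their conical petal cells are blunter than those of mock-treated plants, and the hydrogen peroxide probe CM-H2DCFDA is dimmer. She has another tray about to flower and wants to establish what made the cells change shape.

Repeated KI dosing tends to raise a mature petal's superoxide signal while lowering its H2O2 signal.

**1. Does her dimmer probe show that H2O2 loss blunted the cells?**

No. She has not measured superoxide. Both adding and scavenging reactive oxygen species can widen these tips, so less H2O2, more superoxide or both could be responsible.

**2. What should she do with the next tray?**

She should treat buds with mock solution, KI or 5 mM n-propyl gallate, a superoxide scavenger. At stage 14, she should stain sibling petals for 30 minutes in either 40 µM dihydroethidium (DHE) or 10 µM CM-H2DCFDA, washing the latter three times. She should set DHE gain on KI petals to avoid saturation, lock each dye's settings and image the central adaxial blade.

**3. What should she expect and report?**

Background-subtracted KI/mock ratios should exceed one for DHE and fall below one for CM-H2DCFDA. Propyl gallate should dim DHE. Findings vary among labs, so she must confirm the rise herself. If she does, she should report both changes without naming either as the cause.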